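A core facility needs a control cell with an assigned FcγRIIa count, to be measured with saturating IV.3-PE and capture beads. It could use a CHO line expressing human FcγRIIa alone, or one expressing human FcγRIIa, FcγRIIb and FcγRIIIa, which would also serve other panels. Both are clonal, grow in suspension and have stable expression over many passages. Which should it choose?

Loss of expression in culture is the familiar objection to transfectants, but both lines are stable.

They differ in whether the target has a close homologue beside it. Where it does, the high antibody concentration needed for counting can recruit the homologue's weaker sites into the total.

IV.3 may thus count some FcγRIIb on the second line, giving an inflated assigned value. The single-receptor line avoids this and is the better choice.

That control cannot, however, reveal cross-binding in users' samples. Any cells bearing IIb, including the second line if adopted, need pre-blocking in every measurement tube. On ice with azide, apply a validated Fc block, then unlabeled aglycosylated 2B6 at 10 µg/mL for about 15 minutes, and add IV.3 without washing. Experience varies among laboratories, so the facility should stain both lines with and without 2B6. The first should be unchanged, and any fall in the second estimates the error avoided.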